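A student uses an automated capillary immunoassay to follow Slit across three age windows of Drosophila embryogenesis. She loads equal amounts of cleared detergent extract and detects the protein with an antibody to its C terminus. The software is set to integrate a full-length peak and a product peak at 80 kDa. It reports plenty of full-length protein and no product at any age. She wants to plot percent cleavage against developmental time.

**1. Should she plot zero at each age?**

No. A capillary, like a gel, detects only what was loaded. A fragment left in the discarded debris gives no peak, however well the full-length protein dissolves. Fragment / (fragment + full-length) estimates the steady-state cleaved fraction only with comparable recovery and detection.

**2. What can her existing extracts tell her?**

She should examine the traces at 40 as well as 80 kDa. Embryo results conflict between laboratories for unexplained reasons: the product can be distinct at about 80 kDa without collagenase, or seldom seen until that enzyme uncovers it at about 40 kDa. She must establish the behavior in her own preparation. She should also assay the N terminus, since a fragment of roughly 150 kDa indicates cleavage even without its partner.

**3. What if both C-terminal positions remain empty?**

Before proposing degradation, she should analyze medium saved from gently dissociated embryos and a hot-SDS extract of the insoluble pellet. She should also incubate washed cells with and without collagenase, then assay supernatants and lysed pellets. A peak requiring digestion is consistent with matrix retention, provided the enzyme does not create it from soluble full-length Slit.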